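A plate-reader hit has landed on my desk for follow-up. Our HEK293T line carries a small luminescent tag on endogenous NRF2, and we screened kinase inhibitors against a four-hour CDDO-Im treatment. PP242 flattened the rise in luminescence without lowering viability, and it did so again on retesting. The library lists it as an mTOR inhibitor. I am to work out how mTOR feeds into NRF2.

That library label is all that connects my hit to mTOR. I could tell a story about a short-lived protein needing mTORC1-driven translation, but in these cells NRF2 induction can survive Torin1, rapamycin and starvation while failing under PP242. That evidence is thin and labs disagree, so I'll check with CDDO-Im.

I'll run all four treatments and vehicle, each with and without activator, at constant oxygen. Rapamycin goes in at 100 nM, though it leaves much 4E-BP1 phosphorylation standing. I care most about Torin1, a structurally unrelated active-site inhibitor. Starting from 250 nM, I'll match it to PP242 on phospho-S6K and phospho-4E-BP1 blots, probing NRF2 too in case the luminescence misleads me.

My measure is cell-number-normalized signal with activator minus signal without, tested directly against the same difference in vehicle. A block unique to PP242 gets logged as probably off-target. A block shared with Torin1 earns a genetic test of mTOR. Experiments on synthesis and degradation can wait until I know which I have.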